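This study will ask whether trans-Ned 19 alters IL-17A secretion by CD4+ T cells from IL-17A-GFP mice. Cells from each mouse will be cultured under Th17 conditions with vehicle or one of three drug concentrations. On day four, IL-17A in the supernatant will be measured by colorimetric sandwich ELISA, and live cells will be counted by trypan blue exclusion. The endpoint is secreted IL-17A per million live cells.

Each treated culture will be compared with the same mouse's vehicle culture after normalising to live cell number. To normalise, we will multiply the concentration from the standard curve by the supernatant volume and divide by millions of live cells.

Trans-Ned 19 adds GFP-channel signal to these cells in flow cytometry, even without UV, which matters when negatives cross a fixed gate. Our endpoint uses absorbance and a bright-field count, with no fluorescence or gate involved. We will therefore make the ordinary vehicle comparison without dose-matched fluorescence controls.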